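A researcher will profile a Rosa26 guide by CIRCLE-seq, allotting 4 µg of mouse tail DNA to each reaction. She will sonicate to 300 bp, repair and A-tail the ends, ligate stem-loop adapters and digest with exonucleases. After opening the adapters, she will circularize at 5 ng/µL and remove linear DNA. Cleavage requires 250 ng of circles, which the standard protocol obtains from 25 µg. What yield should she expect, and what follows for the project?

Model answer: The procedure keeps only molecules that succeed twice, once at each end. Wherever two independent successes are required, the efficiency is squared: 50% per event leaves 25%, while 10% leaves just 1%. An earlier step that affects those odds can therefore govern the final yield, and a recovery figure holds only for the preparation that produced it.

Here the two events are adapter ligations, and the ends are created by sonication. Simple scaling predicts 40 ng, and sonication can perform much worse, leaving as little as 2 ng even when fragment size is correct. End damage is a plausible reason, but has not been demonstrated. Either yield is far below 250 ng, inviting the mistaken conclusion that a tail biopsy can never support the assay.

The low yield is not a fixed price of CIRCLE-seq. With enzymatic fragmentation, the amount she already has can produce over 250 ng of circles, although evidence is limited and the gain will differ between laboratories. She should put 3.5–4 µg in EDTA-free buffer and digest it to an average of 300 bp, for example with KAPA HyperPlus, setting the time on similarly extracted spare DNA. After measuring recovery in a pilot, she should multiply 250 ng by the number of reactions, controls included, and divide by that recovery. Only if the result exceeds her supply should she collect more tissue.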